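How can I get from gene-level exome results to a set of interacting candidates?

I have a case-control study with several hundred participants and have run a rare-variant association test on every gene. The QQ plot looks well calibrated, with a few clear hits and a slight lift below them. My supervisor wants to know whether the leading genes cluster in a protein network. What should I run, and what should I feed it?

HotNet2 will do this, and you will probably end up feeding it your top 20 genes.

In R, calculate `q <- p.adjust(p, "BH")` on the full results. Then drop genes absent from your network and count those with q < 0.5. With 20 or more, use them all. Otherwise, which is the normal outcome, use the 20 smallest remaining p-values however unimpressive they look. Enter −log p as heat for the chosen genes and 0 elsewhere.

List length matters because the algorithm essentially prunes your candidates by connectivity. Your slight lift may contain real genes, but they need heat of their own to be recovered. Stopping at q < 0.05 throws them away and can leave too few genes for the run to work. A generous top 50 or 100 admits enough noise that precision can sink below half. The local FDR inflection advice from common-variant work is unreliable with data like yours.

Present all four δ settings, and list strong unconnected hits separately. Nobody has shown that 20 is optimal, so check your clusters against complete reruns with permuted labels.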